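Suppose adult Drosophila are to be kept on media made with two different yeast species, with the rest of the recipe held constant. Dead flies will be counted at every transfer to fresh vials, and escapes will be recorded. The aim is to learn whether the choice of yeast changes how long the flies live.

A survival difference accumulates only while death rates differ. At each death time, take one diet's observed minus expected deaths. Logrank sums these equally, so if diets act only early, later terms add noise. Weighting each by the number still at risk favours early deaths and gives the generalized Wilcoxon test.

Some E. coli foods act this way in C. elegans, but flies need their own pilot. Prespecify Wilcoxon if an early gap largely closes by 75% mortality, and logrank otherwise. Report both, sizing the effect with a confidence interval for the mean difference.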